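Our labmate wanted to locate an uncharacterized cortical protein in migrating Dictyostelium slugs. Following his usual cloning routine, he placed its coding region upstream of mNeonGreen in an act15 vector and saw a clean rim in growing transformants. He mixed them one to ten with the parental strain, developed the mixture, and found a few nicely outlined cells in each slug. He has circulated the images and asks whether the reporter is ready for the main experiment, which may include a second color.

These images do not yet validate the reporter. His design leaves the C-terminus of mNeonGreen free, an arrangement that can work during growth yet lose most of its signal in slugs. The rare cells that stay visible may be correctly labeled, so after dilution, failure resembles a good mosaic. Degradation is the suspected cause, but is unproven. Support for the effect comes from one strain in one lab, and results elsewhere conflict, so he should test it as follows.

1. Work out which end of the cortical protein can carry a tag.
2. If the N-terminus is available, make mNeonGreen, a linker, the partner and then the stop codon. If the tag must follow the partner, use Achilles, imaged with 488 nm light and a GFP emission filter. This choice matters most.
3. Because reversal has been shown to help only Lifeact, compare both mNeonGreen orientations with an Achilles fusion. Hold the vector, promoter and microscope settings constant. He could use coaA throughout for more uniform slug expression, but that alone will not restore the signal.
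4. Develop each line without parental cells and examine entire slugs for widespread labeling.
5. Measure intensity in growing cells and in the anterior and posterior of about ten slugs per construct, subtracting background from every reading.
6. Calculate retention = median slug intensity / median growing-cell intensity. Retention far below the Achilles value implicates the fluorophore or its position. Promoter decline would affect the control too.
7. Search for aggregates and verify the cortical pattern with an independent marker.
8. Judge any second color in slugs as well. Favor mScarlet-I over mCherry, which can aggregate, and mTurquoise2 over mTagBFP2, which can both aggregate and displace a probe.

He can return to sparse mixtures once a construct stays bright and localizes correctly.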